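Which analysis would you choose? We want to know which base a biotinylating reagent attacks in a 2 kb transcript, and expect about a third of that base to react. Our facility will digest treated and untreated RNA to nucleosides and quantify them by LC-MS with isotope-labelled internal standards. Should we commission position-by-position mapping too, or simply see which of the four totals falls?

Naming a target from whole-molecule totals can go wrong when one residue's signal depends on those beside it. In R9.4.1 nanopore sequencing with Guppy, for instance, modified C can raise errors mostly at U, probably because the pore reads several bases together and U calls are the least secure.

That requires the neighbours still to be joined when they are measured. Your digestion separates them, and each nucleoside is then recognised by its own retention time and mass. A tagged cytidine cannot make a formerly adjacent uridine go missing from the count, so mapping would add locations that you haven't asked for.

Go with the totals. Compare the four amounts for equal RNA input, and take the depleted nucleoside as the target.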